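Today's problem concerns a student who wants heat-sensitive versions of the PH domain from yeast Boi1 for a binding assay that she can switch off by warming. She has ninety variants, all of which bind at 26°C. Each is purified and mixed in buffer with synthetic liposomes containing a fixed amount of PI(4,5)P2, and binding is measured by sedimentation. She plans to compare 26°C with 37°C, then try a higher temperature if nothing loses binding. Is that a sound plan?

Yes, it is. You may remember that a two-temperature comparison can mislead with this protein. Yeast that depend on certain full-length boi1 alleles fail at 35°C and grow again at 37°C. The suspected, though unproven, explanation is that living cells respond to the greater heat by raising PI(4,5)P2, which helps a weakened domain hold on to the membrane. In a growth screen, you would need a 35°C plate to catch those alleles.

Now consider what is in her tubes. She has purified protein, buffer and lipids that she measured out herself. There is no kinase to make more lipid and no cell to mount a heat response. That route to recovery is closed, so she can proceed in the ordinary way.

First, she prepares matched reactions for each variant, using the same protein concentration and liposome batch. She includes the wild-type domain and samples without liposomes, because aggregated protein can sediment and pass for bound protein.

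Second, she incubates one set at 26°C and the other at 37°C for equal times, and keeps each at its own temperature during the spin.

Third, she measures protein in the pellet and supernatant. She divides the pellet amount by the total, then subtracts the fraction that sediments without liposomes. Any variant that aggregates heavily is flagged separately, since its binding cannot be read reliably this way.

Fourth, she keeps variants that bind well when cool and poorly when warm, provided the wild type still binds in both conditions. She confirms them with fresh preparations.

Finally, if nothing qualifies, she raises the temperature a few degrees and repeats, for as long as the wild-type control holds up. Going hotter is a sensible next move here, and she has no need to search below 37°C for mutants hidden by cellular compensation.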